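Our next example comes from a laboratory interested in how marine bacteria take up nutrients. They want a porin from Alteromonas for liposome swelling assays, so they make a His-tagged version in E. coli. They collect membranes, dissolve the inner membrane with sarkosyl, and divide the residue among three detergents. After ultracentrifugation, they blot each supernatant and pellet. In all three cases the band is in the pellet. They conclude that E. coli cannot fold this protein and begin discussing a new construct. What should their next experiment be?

They should go back to untreated total membranes and add the extracting detergent directly. Notice that their three samples share a history, since all were exposed to sarkosyl. That exposure can make a recombinant porin resist a detergent that would otherwise dissolve it. Their blot therefore cannot establish misfolding, and a fourth detergent on the same residue may do no better. Even success with this protocol in Alteromonas would not settle the matter.

Here is how you would proceed. Take small membrane portions, with and without pretreatment, and try 1% SB3-14 and 5% Elugent on each. Blot matched amounts of every pellet and supernatant, remembering the sarkosyl wash. Try your protease in both detergents as well, because SB3-14 can extract a porin nicely and then stop TEV from working.

Suppose untreated membranes and Elugent look best. Homogenise the membranes in 20 mM Tris-HCl at pH 8.0, 150 mM NaCl and 5% Elugent by volume, with EDTA-free protease inhibitors. Rotate overnight at 4 °C, then spin for an hour at 100,000 × g. Dilute the supernatant fourfold and recirculate it over nickel resin for another night at 4 °C. Wash with 0.25% Elugent and 30 mM imidazole, and elute by raising the imidazole to 250 mM.

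Next, add His-tagged TEV and dialyse to 10 mM imidazole overnight at room temperature. Run the mixture over nickel and keep what flows through. Finish with gel filtration into a defined detergent, such as 0.45% (w/v) C8E4. These columns remove the inner membrane proteins for you.

Now you can ask about folding. Look for the expected oligomer and for a mobility difference between unheated and boiled samples.

I should add that the evidence here is slim and the mechanism unknown. Many porins tolerate sarkosyl, so keep it whenever your pilot shows good recovery.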